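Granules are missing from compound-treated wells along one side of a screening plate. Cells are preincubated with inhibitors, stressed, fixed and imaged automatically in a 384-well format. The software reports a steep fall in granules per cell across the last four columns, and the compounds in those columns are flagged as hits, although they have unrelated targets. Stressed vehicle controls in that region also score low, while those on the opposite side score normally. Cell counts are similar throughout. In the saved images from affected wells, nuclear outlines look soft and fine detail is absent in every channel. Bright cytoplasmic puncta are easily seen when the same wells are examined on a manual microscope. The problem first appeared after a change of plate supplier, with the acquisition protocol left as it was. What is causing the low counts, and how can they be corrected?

The automated images are out of focus, so the software misses granules that are present. Most likely, the new plates differ in bottom height, thickness or flatness, taking those columns outside the autofocus range.

1. Check that the plate underside is clean and that it sits flat. Reimage it rotated 180 degrees. Blur that follows the wells implicates the plate, while blur that stays on the same side of the instrument suggests seating or holder tilt.
2. Load the correct plate definition using the supplier's dimensions, and adjust the objective's correction collar if it has one.
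3. Take z-stacks at the centre and corners to reset the focus offset. Widen the autofocus search range and focus in every well, ideally every field.
4. If blur persists, acquire about five planes 1 to 2 µm apart and analyse the sharpest, or return to the original plates.

Reimage the whole fixed plate and confirm that stressed vehicle controls agree on both sides before calling hits again. You probably won't need to repeat the treatments. Review the other plates run since the supplier change, and add a nuclear sharpness check to the pipeline, since cell counts tolerate blur that erases granules.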